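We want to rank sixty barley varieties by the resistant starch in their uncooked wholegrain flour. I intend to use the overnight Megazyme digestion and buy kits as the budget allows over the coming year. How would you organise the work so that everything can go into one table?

Organise it around one recorded lot of pancreatic α-amylase. In uncooked wheat wholemeal, changing that lot can double measured resistant starch while kit controls hold steady. For barley, treat this as a risk to check, which passing controls cannot rule out.

Reserve enough enzyme if you can, and include a reference barley flour in every run. Before any switch, test each kind of flour and a kit control in triplicate with both lots, under otherwise identical conditions. Merge results where the lots agree. Otherwise, rank the varieties by reassaying them with one lot.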